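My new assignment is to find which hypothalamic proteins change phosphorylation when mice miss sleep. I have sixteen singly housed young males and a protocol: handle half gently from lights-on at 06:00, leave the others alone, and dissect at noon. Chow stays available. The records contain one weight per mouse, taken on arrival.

Arrival weights can't tell me whether handling leaves these mice short of energy, which the hypothalamus senses. They could lose around 5% by noon. Feeding varies between labs, from flat to over double, so I'll pilot first, measuring spill-corrected intake and final weight against two baseline noons.

If they get lighter, pair-feeding would leave the deficit unmatched. I'll need fasted sleepers losing equal weight, or supplementation during handling with diet-matched controls. If they eat more, I'll match rations or pull both groups' chow, and keep weighing, because bigger meals may still fall short.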